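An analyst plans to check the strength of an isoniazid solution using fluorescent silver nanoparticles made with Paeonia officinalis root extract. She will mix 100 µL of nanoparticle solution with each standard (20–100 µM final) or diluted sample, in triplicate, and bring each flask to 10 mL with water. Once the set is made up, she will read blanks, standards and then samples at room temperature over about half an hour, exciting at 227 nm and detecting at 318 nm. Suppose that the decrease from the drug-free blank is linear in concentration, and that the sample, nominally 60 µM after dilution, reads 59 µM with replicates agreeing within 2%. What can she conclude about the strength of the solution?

If 59 µM proved wrong despite good linearity and replicates, one hidden cause could be reading order. Samples are read last, so slowly developing quenching would inflate their apparent concentration. Hiding a 10% shortfall would require about 10% more response between standards and samples.

That is unlikely here. With a rough absorptivity of 4,000–5,000 M⁻¹ cm⁻¹ at 227 nm, 60 µM isoniazid has an absorbance near 0.3, so much of the decrease should come from screening of the excitation light. This is immediate, stable and a valid basis for calibration. Dilute aqueous isoniazid changes little in half an hour, and substantial drift would tend to disturb the calibration and then have to cancel the strength error by coincidence. Rereading a standard at the end would check this cheaply.

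The other unseen cause would be another ultraviolet absorber, such as a preservative or degradation product, being counted as drug. That would matter for a complex or aged formulation, but nothing here suggests one.

She can conclude that the diluted sample contains about 59 µM isoniazid, making the original solution about 98% of nominal strength, indistinguishable from its stated value at this precision.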